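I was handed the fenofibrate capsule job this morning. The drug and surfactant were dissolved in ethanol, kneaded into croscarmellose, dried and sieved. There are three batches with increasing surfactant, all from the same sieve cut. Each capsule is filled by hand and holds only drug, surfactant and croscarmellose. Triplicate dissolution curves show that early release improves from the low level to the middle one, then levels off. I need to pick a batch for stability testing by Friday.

Before I trust that plateau, is there anything in the process that could be holding release back? I would wonder about that if microcrystalline cellulose had been in the wet mass as a flow aid. Drying a drug solution with it can slow release in a way that more surfactant doesn't fix, even when solubility and crystallinity look excellent. It can speed release too, and findings vary among labs. With such a formula, I would load the croscarmellose alone, add the cellulose after drying, and check that against both a dry blend and the same ingredients dried together.

But these capsules contain no microcrystalline cellulose. Croscarmellose is a cellulose derivative, but it is the swelling carrier, and it is where I want the drug. There is no filler whose addition I could move, so I have no extra batches to make.

I'll read the curves in the ordinary way. After confirming drug content and checking that the middle and high levels agree within replicate scatter, I'll send the middle batch to stability.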